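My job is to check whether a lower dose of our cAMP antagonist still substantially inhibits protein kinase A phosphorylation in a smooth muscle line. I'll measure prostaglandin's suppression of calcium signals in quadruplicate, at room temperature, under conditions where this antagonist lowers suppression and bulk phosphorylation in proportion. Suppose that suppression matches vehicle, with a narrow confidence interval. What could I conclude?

I would be reading activity from a downstream outcome, which fails when the outcome has capacity to spare. Defective Borrelia can reach normal numbers in immunodeficient mice, probably because burdens level off. In vascular muscle at maximal prostaglandin, calcium suppression similarly survives an antagonist that abolishes analog-evoked bands and partly reduces receptor-evoked ones.

But that requires more reserve in the function than in the blot. Under my conditions they decline together, so a substantial fall in phosphorylation would show in the calcium response. I'll run the assay as planned and, if the groups match, report that this dose causes no substantial inhibition under these conditions, giving the confidence interval.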